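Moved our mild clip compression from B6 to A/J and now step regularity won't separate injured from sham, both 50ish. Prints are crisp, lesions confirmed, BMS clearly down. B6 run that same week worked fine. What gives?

It's probably the A/J baseline. Even uninjured, their regularity, print position and stride length can look poor enough to mask mild injury. Your B6 results, lesions and BMS argue against equipment or surgery failure.

- Compare girdle support (time on only forepaws or only hindpaws), then four-paw support. These can reveal redistributed weight after mild contusion, but need confirming for clip compression. Test two-sided and adjust for speed.
- Rescore only continuous, speed-matched runs with at least three step cycles. If shams recover, train for several days in the dark with the home cage at the exit.
- Run a few unoperated A/J. Low scores on smooth crossings mean regularity doesn't suit the strain, while normal scores implicate the sham procedure.
- Check grip strength if they're over about five months, since A/J develop dysferlin-deficient myopathy.

If support also overlaps, use BMS as your primary outcome, supported by ladder errors and spared white matter, and compare within strain.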